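Nanodisks are meant to deliver a signaling protein to cultured blood stem cells. However, these particles of lipid and protein can raise cell numbers even when empty, for unknown reasons. Comparing loaded disks with buffer awards the cargo growth that its carrier supplied.

Gal4 is meant to switch on a chosen gene in fly muscle. By itself, it can shrink the muscle's response to packets of neurotransmitter, also unexplained. Comparison with normal flies blames the chosen gene. In each case, the delivery equipment has effects that the baseline lacks.

Apply this to a choice of methods.

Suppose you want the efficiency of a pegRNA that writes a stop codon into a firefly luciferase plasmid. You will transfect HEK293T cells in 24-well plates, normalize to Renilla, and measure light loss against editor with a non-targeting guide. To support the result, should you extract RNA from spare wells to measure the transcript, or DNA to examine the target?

Match the parts first.

| Role | Stem cells | Flies | Reporter |
|---|---|---|---|
| Feature tested | Cargo | Chosen gene | Writing the edit |
| What accompanies it | Disk | Gal4 | Nickase at the target |
| Incomplete baseline | Buffer | Normal flies | Non-targeting guide |

The match differs in one useful respect. Your baseline already contains the editor, so what is missing is its placement. Any dimming from that placement will inflate apparent efficiency.

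Choose DNA. A targeted nickase can reduce reporter protein without editing, while mRNA stays level, so an unchanged transcript would give false reassurance. Harvest at about 48 hours, deep-sequence the amplicon, and divide exact edits by all aligned reads, listing indels separately.

Also add your equivalent of the empty disk: Cas9 H840A nickase without reverse transcriptase, carrying the very same pegRNA. Its light loss against the non-targeting group measures the background. If luminescence and sequencing disagree, report the sequenced efficiency.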